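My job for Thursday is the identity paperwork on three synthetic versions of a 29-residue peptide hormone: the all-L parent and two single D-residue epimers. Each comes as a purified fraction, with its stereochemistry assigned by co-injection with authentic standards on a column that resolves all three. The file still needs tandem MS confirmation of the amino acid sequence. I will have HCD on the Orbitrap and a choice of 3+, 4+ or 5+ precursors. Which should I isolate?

Normally I would take the charge with the best fragment coverage, and the flaw in that habit is that a complete ladder can be blind to stereochemistry. Liraglutide is the case I remember. Its 4+ precursor shows central D-residues as intensity gains in nearby doubly charged y ions, while 3+ fragments completely and does not reveal them. If these spectra had to locate a D-residue, I would choose the charge by comparing a known central epimer with the all-L form.

But the co-injections supply the stereochemistry here. All I owe the file is the order of residues, which I read from fragment masses. Those are the same for D and L, and nothing in my conclusion depends on intensity differences between the fractions.

So I will try each charge on the parent, adjust the energy for a full ladder, and match b and y ions within 10 ppm. The report will credit the sequence to MS and the configuration to chromatography. I will run all three fractions at whichever charge gives the best coverage.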